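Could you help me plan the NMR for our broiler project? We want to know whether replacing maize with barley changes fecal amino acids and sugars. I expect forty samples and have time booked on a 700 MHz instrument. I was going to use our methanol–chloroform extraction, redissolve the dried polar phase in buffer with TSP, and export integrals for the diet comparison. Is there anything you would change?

Extracting with methanol–chloroform and integrating directly is common, but in chicken feces it leaves a broad background at roughly 1–5 ppm that differs between samples. Your weak amino acid and sugar signals would be credited with that area, which could skew the diet comparison even with sharp TSP. The extraction also gives lower concentrations.

I would switch all forty samples to ultrafiltered fecal water, which has little or no background.

1. Rinse the glycerol out of 3 kDa filters with ten spins of 500 μL water, each for 5 minutes at 14,000 × g.
2. Centrifuge 350 μL of fecal water through each for 30 minutes at 14,000 × g and 4 °C, then measure the filtrate.
3. For absolute concentrations, spike some aliquots before filtering and calculate recovery, as some metabolite may stay on the membrane.

Computational baseline subtraction is your second choice. It leaves chicken baselines less consistent, usually lowers concentrations, and needs key findings confirmed at nearby window widths and in filtered aliquots. Since you have yet to extract anything, order the filters and use them for both diets.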